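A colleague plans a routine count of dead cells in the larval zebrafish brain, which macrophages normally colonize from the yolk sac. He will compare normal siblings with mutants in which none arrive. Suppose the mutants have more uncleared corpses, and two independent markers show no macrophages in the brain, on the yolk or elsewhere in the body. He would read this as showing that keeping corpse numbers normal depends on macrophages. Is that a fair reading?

Yes, it is. Failure to arrive needs extra care when the cells are stranded somewhere else and can still release products. In fly embryos, for instance, hemocytes trapped in the head can disturb nerve cord condensation more than their removal does.

Here, both markers show that the entire larva lacks macrophages, including their starting point on the yolk. No stranded population exists to inflate the defect, and his comparison already tests absence. He should keep his interpretation and report the increase in corpses as the phenotype of macrophage-free larvae.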